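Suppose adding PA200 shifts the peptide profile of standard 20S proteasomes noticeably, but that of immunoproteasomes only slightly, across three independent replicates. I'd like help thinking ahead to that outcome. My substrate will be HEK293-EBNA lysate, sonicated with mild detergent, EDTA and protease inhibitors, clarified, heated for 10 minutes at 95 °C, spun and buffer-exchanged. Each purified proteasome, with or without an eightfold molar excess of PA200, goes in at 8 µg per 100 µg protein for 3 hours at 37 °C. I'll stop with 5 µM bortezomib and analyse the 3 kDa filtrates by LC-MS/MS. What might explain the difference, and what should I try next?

The first thing to settle is whether the peptides come from the proteasomes you add, since HEK293 lysate contains its own. Ten minutes at 95 °C will denature those, and much of that protein will be removed in the spin. They will not reassemble into active particles, and the same substrate goes into every reaction, so they cannot plausibly explain the difference.

That leaves the enzymes themselves. PA200 binds the outer α-rings, opens the gate and can influence the catalytic sites at a distance. The two proteasomes share their α-subunits but differ in their catalytic β-subunits. In particular, PA200 tends to favour cleavage after acidic residues, an activity of β1 that is much weaker in β1i, so immunoproteasomes may have less scope to change. Alternatively, they may carry fewer caps at the same PA200 excess, or already admit substrate more readily. They might also approach the end of digestion within three hours, which would compress an early difference.

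The reasonable reading is that PA200 alters the output of standard proteasomes more under these conditions, through a difference in either binding or catalytic response. Next, measure capping by native gel or mass photometry across a PA200 titration, compare the three peptidase activities with fluorogenic substrates, and examine peptide C-terminal residues at earlier time points. Fewer caps would point to binding, while equal capping with a persistently smaller shift would point to the catalytic response.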